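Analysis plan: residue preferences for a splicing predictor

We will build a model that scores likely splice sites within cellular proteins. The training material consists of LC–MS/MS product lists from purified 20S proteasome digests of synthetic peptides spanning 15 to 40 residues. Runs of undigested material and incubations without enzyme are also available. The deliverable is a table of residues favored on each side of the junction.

We will train on internal products, setting aside any in which either partner retains an original substrate end. End-retaining products are roughly half spliced, versus about an eighth of internal ones, so pooling would let short substrates exaggerate splicing and teach the model arbitrary ends. We expect to lose most spliced identifications and will check both fractions per substrate.

Cleaved synthesis impurities can resemble spliced products while escaping enzyme-free controls. Besides subtracting controls, we will therefore exclude junctions present in faulty precursors in undigested material and verify influential products using an independent synthesis.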